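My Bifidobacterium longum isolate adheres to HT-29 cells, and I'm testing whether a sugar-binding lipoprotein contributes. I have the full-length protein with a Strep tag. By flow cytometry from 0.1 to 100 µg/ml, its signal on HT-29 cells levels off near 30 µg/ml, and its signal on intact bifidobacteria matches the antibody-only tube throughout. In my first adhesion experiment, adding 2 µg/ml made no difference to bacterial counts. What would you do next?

An unchanged count deserves suspicion when the added protein binds both the bacterium and the host cell. It can then tether extra bacteria while displacing others, and you need a truncated competitor to separate the effects. Your protein stays at background on bifidobacteria across the whole range, so that explanation does not apply. Keep your construct and run a standard competition assay. The likeliest weakness is the dose, since 2 µg/ml is far below your binding plateau and leaves many sites free.

1. Prepare a series that passes saturation, such as 2, 10, 30 and 100 µg/ml. Match each dose with an irrelevant protein in the same buffer, and include wells with buffer alone.
2. Add protein and bacteria together to the HT-29 cells and incubate for one hour. Hold the inoculum and cell density constant across the plate.
3. Wash all wells identically, check that the cell layers remain healthy at the highest doses, and count bound bacteria per host cell. Repeat with independent cultures.
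4. Divide each count by its matched irrelevant-protein value to obtain R, then calculate percent inhibition as 100 × (1 − R).
5. Compare inhibition with your binding curve. If adhesion falls as the cells become saturated, the protein is occupying sites that the bacteria use, and your first attempt was simply underdosed.
6. If R remains near one at saturation, consider redundancy. Other adhesins may be enough on HT-29, so try a second line such as Caco-2, first finding the saturating dose on those cells.

Inhibition would support a role in attachment, although a paralog might recognize the same sites. If your isolate can be manipulated, follow up by deleting the gene and restoring it. If you see no inhibition, limit that conclusion to the cell lines you tested.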